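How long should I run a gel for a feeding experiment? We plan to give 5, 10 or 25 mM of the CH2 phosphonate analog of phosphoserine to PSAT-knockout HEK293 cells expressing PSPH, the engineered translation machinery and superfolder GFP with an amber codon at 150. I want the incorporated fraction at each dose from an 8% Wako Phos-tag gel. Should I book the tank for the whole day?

Best answer: About two hours should do. This GFP runs much higher with the analog than with serine or phosphoserine, so you needn't wait for those two to separate. Load all three as standards made in E. coli, start with 25 mA for 100–120 minutes, and stop once the analog standard is clear of the merged pair. Expect a lower band at every dose, holding roughly half the protein even at 25 mM. In these cells it carries glutamine at 150. Measure the high band that matches the analog standard, and report upper / (upper + lower).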